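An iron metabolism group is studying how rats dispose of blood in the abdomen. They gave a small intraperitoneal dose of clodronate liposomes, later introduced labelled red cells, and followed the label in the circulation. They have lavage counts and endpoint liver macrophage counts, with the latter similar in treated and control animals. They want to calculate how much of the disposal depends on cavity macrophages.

Consider how the liver count arises. Liposomes pass from cavity to lymph to blood, where Kupffer cells capture them. If the liver starts with N cells, loses a fraction d and gains R replacements, its total is N(1 − d) + R. Whenever R approaches Nd, the total returns to N, however large d was. Matching endpoint counts therefore cannot show that this iron-recycling population was spared.

Two measurements follow. At 24 hours R is small, so d ≈ 1 − treated count/control count. Later, because recruits initially lack TIM4, the replaced share is roughly 1 − treated TIM4-positive fraction/control fraction. Gate without requiring TIM4. This estimate drifts low as recruits acquire the marker, so long experiments need origin tracing.

In mice, even 0.0625 mg removes most Kupffer cells, and omental macrophages appear partly depleted. Doses and markers need validating in rats, so sample lavage, liver and omentum at 24 hours, red cell injection and endpoint. Assign an effect to cavity macrophages only after an independent test, such as rescue with traceable purified cells.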